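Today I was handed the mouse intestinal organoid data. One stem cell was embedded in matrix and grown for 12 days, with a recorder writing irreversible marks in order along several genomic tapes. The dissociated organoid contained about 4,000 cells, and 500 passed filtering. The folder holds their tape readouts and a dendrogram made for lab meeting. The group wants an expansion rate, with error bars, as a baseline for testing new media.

The quick route would be to keep that dendrogram and have an editing model re-estimate its branch lengths. But that can inflate growth twofold or more. An ancestor can hold only the leading marks common to all its descendants, so a misplaced cell makes it look almost unedited. If the model cannot move that cell, it probably compensates by packing divisions near the start. My plan is therefore as follows.

1. I will sample topology and dates jointly with SciPhy in BEAST 2, giving each tape its own editing rate, allowing unequal insertion probabilities and fixing the origin at 12 days. A thousand cells takes roughly two weeks, so I may use a random subset and accept less precision.

2. If even that is unaffordable, I will rebuild UPGMA with distances that respect edit order, multiply every branch by 12/(root height), and fit a birth-death-sampling model with those times held. The interval will ignore tree uncertainty, and the dates may run early. I must first look for early tape saturation or a changing editing rate, since either can spoil rescaling.

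3. I will estimate the sampling fraction, then repeat with it fixed at 500/4,000 = 0.125. Dissociation and filtering may favor certain cells, so the counted value can bias growth. The estimate is an effective parameter and may fall well below it.

4. I will report r = birth rate − death rate and its interval. That difference is identifiable, although birth, death and sampling separately are not.

5. For each run, I will compare exp(12r) with 4,000 and ln(2)/r with our usual organoid doubling times. Any time-varying model gets both checks too, because absurd early growth can still produce the right total.

Support for this ranking of approaches is narrow, and organoids could behave differently, so those last checks matter.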